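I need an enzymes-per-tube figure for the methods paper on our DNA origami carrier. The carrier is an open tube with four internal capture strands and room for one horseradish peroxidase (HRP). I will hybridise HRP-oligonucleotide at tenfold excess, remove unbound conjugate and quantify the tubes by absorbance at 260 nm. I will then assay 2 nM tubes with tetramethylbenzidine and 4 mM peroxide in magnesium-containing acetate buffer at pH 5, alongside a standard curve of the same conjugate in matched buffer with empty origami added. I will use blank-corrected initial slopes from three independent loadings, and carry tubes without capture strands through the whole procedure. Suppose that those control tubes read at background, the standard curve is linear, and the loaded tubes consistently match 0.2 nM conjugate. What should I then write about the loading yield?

Dividing 0.2 nM by 2 nM gives 0.1, but calling that enzymes per tube assumes that a captured HRP is as active as the average HRP in my conjugate stock. Background readings from the control tubes argue against carryover and nonspecific sticking. The linear curve excludes saturation of the readout, and three loadings show reproducibility. None of these tests that assumption.

Using the same conjugate for the standards is less protective than it looks. The stock may contain unmodified HRP, enzyme bearing one or several oligonucleotides, and enzyme damaged during coupling. The standards contain all of these, whereas the washed tubes retain only molecules that hybridise. With four capture strands and a tenfold excess, they could favour heavily modified enzymes, which may be the least active. Well-filled tubes could then read low. Alternatively, leftover free oligonucleotide could block the capture strands and leave most tubes truly empty. My slopes cannot distinguish these cases.

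The tube may also change the rate. Empty origami in the standards accounts for DNA in the bulk solution, but does not put the enzyme inside a negatively charged cavity. Local acidity and interactions of tetramethylbenzidine or its oxidised product with the walls could shift the signal either way. Open ends should let peroxide in readily, but do not remove those effects. One tube in ten loaded at normal activity would look just like half the tubes loaded at one fifth of that activity. Room for one HRP sets a ceiling without choosing between them.

I am confident in the activity comparison, but cannot infer occupancy from it. I will write: “Purified tubes at 2 nM showed peroxidase activity equivalent to 0.2 nM free conjugate in matched buffer containing empty origami, or 0.1 conjugate activity equivalents per tube. This assay does not determine physical occupancy.” For the enzymes-per-tube figure, I will measure HRP protein in denatured, purified tubes by quantitative immunoblot, digesting the DNA in both samples and conjugate standards so that they run alike. Until then, I will not claim a 10% loading yield.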